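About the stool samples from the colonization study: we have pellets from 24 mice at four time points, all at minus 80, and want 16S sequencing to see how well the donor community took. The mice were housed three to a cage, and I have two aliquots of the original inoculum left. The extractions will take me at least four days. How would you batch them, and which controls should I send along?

I'd do four batches of 24 pellets, each containing all four time points from six mice. Take those mice from six different cages, balancing any treatment groups, so extraction day can't masquerade as a time or cage effect. Randomize tube order and keep one kit lot and bead-beating program. If 24 plus controls overflows your centrifuge, do six batches of four mice.

Include an extraction blank and a whole-cell mock community in every batch. Ask the facility for a no-template PCR control and a DNA mock, and sequence everything on one run. V4 with 2 x 250 reads and 20,000 to 50,000 reads per sample is plenty.

The inoculum is your reference for engraftment. Extract one aliquot alongside the second batch, once the protocol is running smoothly, and sequence it in duplicate. Extract the other with the last batch if the first gave good DNA, or use it to troubleshoot. Include pre-gavage pellets if you have them, since they help separate donor taxa from residents.

Presort the tubes on dry ice so each thaws only once, and hold back half of each DNA eluate. For analysis, report the fraction of donor sequence variants recovered and the distance to the inoculum. Cage mates share microbes, so you have eight independent units, and your model should include mouse nested within cage.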